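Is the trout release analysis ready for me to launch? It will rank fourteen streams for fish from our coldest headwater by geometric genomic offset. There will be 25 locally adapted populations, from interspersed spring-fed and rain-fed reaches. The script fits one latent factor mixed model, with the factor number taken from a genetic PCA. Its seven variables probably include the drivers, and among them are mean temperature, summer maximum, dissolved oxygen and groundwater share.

Most people would ask about shared ancestry mimicking adaptation, but the latent factors are already there to account for that. What catches my eye is a short list of populations paired with predictors that echo one another. A regression can only separate such predictors through the few cases where they disagree, so sampling error gains a large say in each slope.

Groundwater affects temperature, and temperature affects oxygen. With 25 populations, their SNP effects will be poorly resolved, probably adding more spurious offset to some streams than to others. In so patchy a system, I could send fish to inferior water on a ranking worse than simple environmental distance.

I'll change the script first, so that it loops over the standardized variables and fits one model to each. The seven effect vectors go side by side in B. I'll calculate dᵀBᵀBd/L, off-diagonal terms included, for L SNPs and each stream's identically scaled difference d from the headwater. Repeatedly counting the thermal signal may well do less harm than splitting it badly. That hasn't been validated in real fish, so I'll rerun without each population and flag streams whose ranks jump.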